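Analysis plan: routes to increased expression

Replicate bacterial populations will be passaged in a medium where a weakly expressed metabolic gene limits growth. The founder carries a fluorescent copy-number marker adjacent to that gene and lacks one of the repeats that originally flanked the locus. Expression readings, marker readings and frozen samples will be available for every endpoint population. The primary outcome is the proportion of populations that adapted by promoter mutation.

Unchanged marker fluorescence will not be accepted as evidence of a single copy. Duplications arising without repeats can outrun promoter mutations, and selection does not require them to span the marker.

Clones from candidate populations will therefore undergo qPCR for the selected gene and a distant single-copy reference, after minimal unselected growth. With efficiencies verified near 100%, dosage will be calculated as 2^(−ΔΔCt), where ΔCt is target minus reference and ΔΔCt is clone minus founder. Founder replicates will set the single-copy range. Promoter calls will require a sequence change, confirmed by reconstruction.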